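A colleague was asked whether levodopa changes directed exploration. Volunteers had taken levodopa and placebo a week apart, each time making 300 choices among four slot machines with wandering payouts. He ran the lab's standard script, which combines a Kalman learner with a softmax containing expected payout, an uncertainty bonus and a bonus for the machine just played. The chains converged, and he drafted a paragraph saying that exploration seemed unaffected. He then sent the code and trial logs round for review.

The conclusion is premature, because the script's memory for repetition lasts one trial. People also return to machines they played several trials ago, whatever those paid. Such machines have low uncertainty, so the script reads these returns as a dislike of uncertainty. If levodopa weakens that habit, estimated exploration gets pushed upward, which could cover a real decline. I recommend refitting as follows.

1. Retain the Kalman filter for each machine's expected payout, μ.

2. Replace the last-play bonus with a decaying choice trace. This is the essential change. Set H to zero at the start of each visit, and after every play update all four machines by H_i ← H_i + α(1[i played] − H_i). Estimate α between 0 and 1. The present script effectively fixes it at 1.

3. Let U_i count the distinct other machines played since i was last played, from 0 to 3. Assign 3 to untried machines.

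4. Using values from before each play, compute P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where β is inverse temperature, φ is directed exploration and ρ is perseveration strength.

5. Estimate hierarchical levodopa shifts on β, φ, ρ and logit α. The drug could alter either the strength or the duration of the habit, and an omitted shift could leak into φ, our target.

6. Within each condition, cross-validate the four models formed by pairing trace or last-play bonus with count or Kalman uncertainty. The count can fit as well or better, but evidence for its superiority is weak once the trace is included.

7. Regress choices on several lags of choices and payouts, looking for choice effects past lag one. Check parameter recovery, including whether simulated changes in only ρ or α wrongly appear in φ.

The draft's conclusion may survive, since evidence on how much this correction moves drug estimates is thin. Report the shift under every model, noting that φ's units depend on the bonus. If α is near 1 on both visits, the simpler repetition term was adequate.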